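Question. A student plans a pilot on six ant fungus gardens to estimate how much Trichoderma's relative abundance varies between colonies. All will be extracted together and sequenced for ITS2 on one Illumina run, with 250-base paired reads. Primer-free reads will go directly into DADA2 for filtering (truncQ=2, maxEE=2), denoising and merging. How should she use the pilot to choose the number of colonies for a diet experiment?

Model answer. Batch differences could inflate a pilot's variance, but these gardens share one extraction batch and one run. More important is that her variance will be calculated after a quality screen has thrown data away. When the chance of passing a screen depends on the identity of the thing screened, the survivors misrepresent the input. Biochemists see this when ordinary doses of a crosslinker send most of a fragment of the protein FMRP into a discarded pellet, probably by tying it into networks, leaving little in the liquid they analyse.

Her pellet is the set of pairs that fail filtering or merging. If Trichoderma ends up there, lightly and heavily colonised gardens will all read near zero, and she will size the experiment on a false mean and a falsely small spread.

Trichoderma's forward reads can indeed lose quality abruptly about halfway along, which is enough to erase it from gardens it dominates. She should first cut each read where its five-base mean quality drops below 20, using Trimmomatic's SLIDINGWINDOW:5:20 in paired mode. She should then filter with truncLen=0 and minLen=50, learn errors from these reads, and merge. After checking each garden's retention and a mock containing Trichoderma, she can use the recovered between-colony variance in her power calculation.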